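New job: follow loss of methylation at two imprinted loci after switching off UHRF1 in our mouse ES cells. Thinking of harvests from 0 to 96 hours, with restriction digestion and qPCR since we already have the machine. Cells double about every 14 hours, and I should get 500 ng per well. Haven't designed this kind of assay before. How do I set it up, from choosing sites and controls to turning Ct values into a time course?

I'd use HpaII digestion followed by qPCR across the sites, comparing each sample with its own mock digest. Methylated DNA survives and amplifies.

1. Choose germline imprinting control regions, such as the H19 ICR and KvDMR1. Design 100 to 200 bp amplicons spanning one or two HpaII sites, and confirm 90 to 110% efficiency.

2. Add two control amplicons: one without sites to correct for input, and one across sites in an unmethylated CpG island to check digestion.

3. Test your starting cells first. Expect about 50% methylation, but ES cells can lose imprints, especially in 2i, so you may need an earlier passage or another locus.

4. Harvest at 0, 12, 24, 36, 48, 72 and 96 hours in three independent experiments, with untreated cells alongside. Keep cultures subconfluent, count cells and confirm UHRF1 loss by western blot.

5. Split each sample into three 120 ng portions for mock, HpaII and MspI, which cuts regardless of CpG methylation and gives your background. Use 10 units in 20 µl for four hours at 37 °C. Dilute fivefold and run 4 µl, about 5 ng, per 20 µl qPCR in triplicate, keeping matched digests on one plate.

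6. For each amplicon, calculate ΔCt as digested minus mock. Subtract the site-free control's ΔCt to get ΔΔCt, and percent protected is 100 × 2^(−ΔΔCt). One cycle means 50% and two mean 25%. The MspI and unmethylated controls should read below about 3%; otherwise, clean up and digest longer.

7. Plot protection against both hours and measured doublings, since slower growth also slows passive loss.

Expect a lag, because the first replication produces hemimethylated DNA, which HpaII barely cuts. With maintenance completely off, you'd see roughly 50%, 50%, 25% and 12.5% at 0, 14, 28 and 42 hours, delayed by however long UHRF1 takes to disappear. Save the leftover DNA for bisulfite amplicon sequencing, which is better for that first division and for small changes.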